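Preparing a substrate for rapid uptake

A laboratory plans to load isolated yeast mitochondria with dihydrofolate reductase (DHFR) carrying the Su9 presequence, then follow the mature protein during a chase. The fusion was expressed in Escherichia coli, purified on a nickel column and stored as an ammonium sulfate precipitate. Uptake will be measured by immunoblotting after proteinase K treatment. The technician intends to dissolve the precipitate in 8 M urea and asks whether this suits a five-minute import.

Precipitation and urea can reduce import when a strong presequence has been translated in reticulocyte lysate, probably because bound targeting factors are lost. This protein was purified from bacteria, so it has no lysate factors to lose, and the usual procedure is appropriate. Dissolve it in 8 M urea to unfold the DHFR. Dilute it about fiftyfold directly into prewarmed mitochondria supplied with 2 mM ATP and 2 mM NADH, mixing immediately. Measure the protease-protected mature band against a control lacking membrane potential, and proceed to the chase.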